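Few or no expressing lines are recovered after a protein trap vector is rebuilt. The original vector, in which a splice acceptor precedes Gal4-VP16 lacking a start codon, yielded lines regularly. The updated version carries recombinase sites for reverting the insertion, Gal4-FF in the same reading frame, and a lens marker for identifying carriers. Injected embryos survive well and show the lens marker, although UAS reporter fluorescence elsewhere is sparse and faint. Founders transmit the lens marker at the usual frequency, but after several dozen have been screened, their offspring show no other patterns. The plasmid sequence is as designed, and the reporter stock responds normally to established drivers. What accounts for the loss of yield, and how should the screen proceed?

The likeliest cause is the change from Gal4-VP16 to Gal4-FF. A trap without a start codon makes Gal4 as a fusion to part of the host protein, at whatever level that gene provides, and many such fusions are scarce or only partly active. The strong VP16 domain can compensate, whereas the milder FF activator may leave most insertions below detection, so that a screen of this size finds nothing. Gal4-FF works well with its own start codon, so its success elsewhere does not clear it here. It also offers little benefit in this design, since the toxicity of overexpressed Gal4-VP16 seems to be little trouble in fusions made at endogenous levels. Normal transmission of the lens marker shows that transposition is fine, and the reporter has passed its control.

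The second possibility is a design flaw around the recombinase sites, which a correct sequence would not exclude. A site between the acceptor and Gal4 can introduce a stop codon or disturb splicing. Less likely, the lens cassette interferes with the trap transcript.

I would pause founder screening, since more founders are unlikely to make up for a vector that is already faint in injected embryos, and proceed as follows.

1. Translate the predicted spliced message from the acceptor through Gal4. If a recombinase site interrupts it, move the site upstream of the acceptor, into the intronic sequence.
2. Restore Gal4-VP16 in the new vector, changing nothing else, so that you keep reversion and the lens marker.
3. Inject the original, current and restored vectors into UAS reporter embryos on the same day, using about 25 pg each of DNA and transposase mRNA. Score 50 to 100 of each at three days with identical imaging settings. If the restored vector matches the original, the activator was responsible.
4. If it stays faint, test versions lacking the upstream recombinase site or the lens cassette, and check splicing by 5' RACE. The original vector can keep the screen going meanwhile.
5. Raise new founders from healthy embryos with good mosaic reporter expression, taking the brightest 20 to 30%, and screen about 100 offspring from each.

Keep a few existing carriers until the comparison is done, since in-frame fusion transcripts in their nonfluorescent offspring would confirm that the vector traps genes but reports them poorly.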